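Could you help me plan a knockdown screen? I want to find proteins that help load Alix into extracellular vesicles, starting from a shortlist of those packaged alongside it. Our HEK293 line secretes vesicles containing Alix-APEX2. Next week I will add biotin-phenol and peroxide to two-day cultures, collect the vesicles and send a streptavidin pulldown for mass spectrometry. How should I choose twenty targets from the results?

Labelling on the dish tags cells but can leave secreted vesicles without detectable biotin, so your shortlist could be mostly background. Remove the medium untreated, clear it, concentrate it about tenfold and pellet the vesicles with polymer. Give the intact pellet 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, then quench before lysis. The evidence for this is limited, so confirm a smear above a no-peroxide pellet before submitting anything. Then choose your twenty by enrichment over an unlabelled pellet taken through the same pulldown.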